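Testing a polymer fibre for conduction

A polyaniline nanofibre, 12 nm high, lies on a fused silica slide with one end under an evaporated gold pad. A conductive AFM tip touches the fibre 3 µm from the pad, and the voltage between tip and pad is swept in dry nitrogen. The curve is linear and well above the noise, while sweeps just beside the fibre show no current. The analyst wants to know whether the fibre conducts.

On a conductive substrate, such a low feature would need care. Tip–substrate leakage can imitate conduction up to about 20 nm, although the limit varies between laboratories and must be checked with reference particles.

Here the support is silica, so there is no electrode beneath the tip. Current must travel micrometres sideways, and no height cutoff applies. Fit G = dI/dV near zero bias as usual, compare it with the neighbouring blank sweeps, and conclude that the fibre conducts. The fitted conductance includes the effect of both contacts.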